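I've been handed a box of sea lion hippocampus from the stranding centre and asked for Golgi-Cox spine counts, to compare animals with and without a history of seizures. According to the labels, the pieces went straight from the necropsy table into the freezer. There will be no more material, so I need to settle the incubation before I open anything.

These were never fixed, so once thawed they'll start digesting themselves, and a warm jar could cost me most of the neurons. I'll cut 3 mm slabs while they're barely thawed, put them into chilled stain and keep them dark in ice water for 30 days, with cold solution changes on days 1, 8, 15, 22 and 28. Slightly shorter visible dendrites are a fair price for more cells and spines. The evidence is slim and human, so I'll first compare cold and room-temperature offcuts from one animal.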